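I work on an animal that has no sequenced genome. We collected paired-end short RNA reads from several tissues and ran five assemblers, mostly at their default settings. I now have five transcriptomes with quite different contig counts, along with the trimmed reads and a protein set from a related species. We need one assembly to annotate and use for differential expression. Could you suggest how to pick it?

Run both RSEM-EVAL and TransRate, then settle the choice with separate measures of full-length recovery and redundancy.

Keeping the top scorer under either one largely decides the winner in advance. RSEM-EVAL, part of DETONATE, follows completeness and, despite its size penalty, tolerates heavy duplication and misassembly. TransRate follows correctness and low duplication but tolerates fragmentation. Their rankings can be almost opposite. Findings vary between labs and the scores sometimes agree, so check how they order your five.

1. Apply one minimum contig length, such as 200 bases, and compute both scores with identical reads.
2. Run BUSCO, recording the single-copy, duplicated, fragmented and missing fractions separately. Total completeness includes duplicates, so a threshold on it will let a bloated assembly through.
3. Assess redundancy from duplicated BUSCOs and TransRate's fraction of uncovered bases. Compare candidates with each other, since real isoforms and paralogs also raise duplication.
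4. Assess contiguity from complete BUSCOs and the number of your relative's proteins covered almost entirely by one contig. Pooling coverage across contigs would hide broken genes.
5. If the scores disagree, discard clearly fragmented or incomplete candidates, then take the least redundant of those with similar completeness. This is the deciding step for annotation plus expression. Isoform discovery would justify more redundancy, while costly false transcripts would justify more weight on TransRate.
6. If only redundant candidates are complete enough, cluster or filter them and evaluate again. Duplication should fall while complete genes remain. A worse RSEM-EVAL score alone is no reason to undo this.
7. Inspect contigs that match unrelated proteins, because even a lean assembly can contain chimeras.

Report both scores and the trade-off you accepted. The selection rule and cleanup are practical suggestions whose effects on annotation and expression accuracy are untested. Should a good annotated genome appear, measure recovery and misassemblies directly with rnaQUAST.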